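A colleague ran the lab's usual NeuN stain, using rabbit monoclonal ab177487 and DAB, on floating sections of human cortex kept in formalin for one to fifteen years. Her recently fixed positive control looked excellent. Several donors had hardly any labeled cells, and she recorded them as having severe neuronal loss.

That conclusion is premature, because her control validates only recent tissue. This antibody can fail after about five years in formalin. She should choose by performance in equally old material, regardless of clonality, and repeat with mouse monoclonal Abcam ab104224 at 1:5,000, which can work after twenty years, using an anti-mouse secondary. Reports from different laboratories conflict, so she should first compare both antibodies on her oldest and newest blocks. Any groups must also be matched for fixation time, which dims NeuN, Iba1 and Nissl but may intensify GFAP.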